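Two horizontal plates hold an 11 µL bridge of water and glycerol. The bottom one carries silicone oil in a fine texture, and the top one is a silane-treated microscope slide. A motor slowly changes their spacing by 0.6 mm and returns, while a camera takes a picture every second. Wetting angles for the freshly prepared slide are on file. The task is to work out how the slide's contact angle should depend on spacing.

These shapes arise as a fixed volume adjusts through sliding or changing angle. Oil climbing the bridge may only partly wet the slide, creating a ridge that pins that edge. The infused edge resists far less, so it does almost all the sliding. With its radius nearly fixed, the slide end must lower its angle on stretching and raise it on compression. Expect a sloping loop without plateaus, about twice the fresh range. Therefore, measure both radii and angles at every spacing, rather than imposing the filed values or assuming lubrication.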